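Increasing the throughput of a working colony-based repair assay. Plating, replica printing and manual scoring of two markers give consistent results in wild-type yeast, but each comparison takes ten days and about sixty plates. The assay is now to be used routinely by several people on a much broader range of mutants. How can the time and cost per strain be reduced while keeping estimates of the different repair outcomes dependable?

The biggest saving will come from dropping replica printing and plating directly onto media that distinguish the outcomes. Use this as a first screen, and keep the full assay for confirming interesting mutants.

- Grow and induce four independent cultures per strain in deep-well plates, since variation between cultures usually matters more than extra colonies.
- Make fivefold dilutions with a multichannel pipette and run 10 µl drops down tilted square plates. Use nonselective medium, each single selection and the double selection, plus an uninduced viability control.
- Photograph plates at fixed times and count with Fiji or OpenCFU, allowing slow growers an extra day.
- Aim for 100 to 200 colonies per culture on each informative medium, adding tracks at the best dilution. This gives a counting error of about 7 to 10%.

Direct selection has two weaknesses. Cells may need to finish repair and express the marker first, so test a short recovery with minimal division. Also, classes obtained by subtraction are unreliable when rare, so select for them where possible, for example with 5-FOA for URA3 loss after allowing for phenotypic lag.

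If repair happens on the plate, or sectored colonies matter, keep nonselective plating and replica printing, but use one or two plates per culture and score aligned photographs. For hundreds of mutants, a fluorescent reporter read by flow cytometry can repay the construction time, although it measures cells rather than viable colonies.

Before switching, run both methods on the same cultures of wild type, a strongly defective mutant such as rad52, and one with a modest shift. Then give everyone the same frozen controls, media recipes and analysis sheet, and include wild type in every batch. Report survival alongside outcome proportions, because losing one pathway makes the others appear to rise. Starting the next batch while plates incubate will increase throughput further.

If your reporter rebuilds a marker by single-strand annealing, some mutants can carry the correct product yet fail to grow on selection, which would mislead both methods. When a mutant gives excess double negatives, recover 10 to 20 from nonselective plates and sequence the junction before assigning them to another pathway.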